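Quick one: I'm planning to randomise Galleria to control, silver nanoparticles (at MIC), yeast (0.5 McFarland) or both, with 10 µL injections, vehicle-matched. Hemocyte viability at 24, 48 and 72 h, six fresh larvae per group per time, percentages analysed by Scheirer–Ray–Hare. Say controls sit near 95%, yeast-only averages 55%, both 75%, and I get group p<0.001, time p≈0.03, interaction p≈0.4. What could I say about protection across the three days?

Your percentage reflects the intact cells recovered from larvae still alive. Lysed hemocytes and dead larvae drop out, and unstained yeast could be counted as live cells. These effects would mostly flatter the yeast-only group, so they are unlikely to create your 20-point benefit, though substantial mortality would distort the later times.

Now imagine there were no protection at all. Controls at 95% against two infected groups at 55% could still give group p<0.001. Protection therefore needs the direct comparison of yeast plus silver with yeast alone.

The interaction is the more deceptive result. Scheirer–Ray–Hare judges each effect against total rank variance, so a large group effect can hide it. With 72 larvae, the H statistics and residual sum to 71. Your p-values imply about 7 for time and 6 for interaction. If group takes roughly 45, plausible for such separated means, only 13 remains across 60 residual degrees of freedom. Judged against that residual, the same interaction gives F near 5. This doesn't prove that protection changes, but it shows that p≈0.4 could easily accompany a benefit fading from 35 points to 20 to 5.

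You could say that viability averaged about 20 points higher with silver, recovering half the deficit, provided the direct comparison supports it. You could not say that protection was constant or present on all three days. Fit a beta-binomial model to each larva's live and dead counts, including group by time, and report the treated-versus-yeast difference with its interval for each day.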